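A peptide engineer would naturally assume that tags accepted by one ring-forming enzyme will suit the next. Yet the FLAG tag, tolerated by the enzymes NisB and NisC, can stop ProcM from closing a ring, possibly through its concentrated charge. A capable enzyme then appears useless.

An immunologist might likewise expect an antibody to keep its selectivity when loaded with a small peptide. But some cargo binds dendritic cells by itself, drawing the antibody onto cells without its receptor. Both workers have carried a validation over to a combination that it never covered.

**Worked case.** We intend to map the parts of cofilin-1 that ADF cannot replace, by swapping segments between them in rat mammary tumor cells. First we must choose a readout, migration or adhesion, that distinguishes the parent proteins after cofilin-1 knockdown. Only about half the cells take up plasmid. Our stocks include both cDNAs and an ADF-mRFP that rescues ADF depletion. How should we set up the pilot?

The need to recognise expressing cells invites attaching a marker to the protein under test. Such additions can alter what a protein touches, with consequences that vary from task to task.

Here mRFP is the cargo, and moving from ADF depletion to cofilin-1 depletion is the change of enzyme. The likeness is one of pattern, since the fusion's defect is unexplained. Migration would seem to distinguish the parents, and months could go into mapping a difference created by the construct. The peptide engineer needs tags for detection and swaps them, but here they can simply come off.

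Self-rescue does not validate failed cross-rescue: ADF-mRFP can restore migration after ADF loss but not cofilin-1 loss, whereas untagged ADF restores it after either. Build both parents untagged and knockdown-resistant, with a fluorescent protein produced separately from the same vector. Test them in both knockdowns against unrescued and control cells, and compare expression by immunoblot. Judge each readout separately, and map with one, probably adhesion, that cofilin-1 corrects and well-expressed, self-rescuing, untagged ADF does not.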